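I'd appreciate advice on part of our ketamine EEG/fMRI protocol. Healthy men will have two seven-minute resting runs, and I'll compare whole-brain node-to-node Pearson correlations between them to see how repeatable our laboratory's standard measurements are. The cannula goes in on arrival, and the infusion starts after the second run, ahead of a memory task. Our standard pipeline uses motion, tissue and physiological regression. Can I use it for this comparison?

Yes, use it as it stands. The time to worry is when a node-to-node contrast spans the start of ketamine. In men undergoing EEG/fMRI, that contrast shows mostly increases after conventional regression and mostly decreases after removal of noise components found by independent component analysis. Before naming a direction for such a drug effect, you would compare both pipelines and a control with phase-randomised regressors.

Both of your resting runs finish before any ketamine is given. The drug cannot have changed movement, breathing or neural activity in either, so you have no drug effect whose direction could reverse. You are measuring the repeatability of your standard pipeline, which makes that pipeline the right one to run.

Process each resting run separately with identical settings, and apply your normal motion and image quality checks. Extract the same nodes, calculate the correlations and Fisher-transform them. Then summarise agreement with intraclass correlations and the mean difference between runs. Report these as the drug-free, within-session repeatability of your usual method.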